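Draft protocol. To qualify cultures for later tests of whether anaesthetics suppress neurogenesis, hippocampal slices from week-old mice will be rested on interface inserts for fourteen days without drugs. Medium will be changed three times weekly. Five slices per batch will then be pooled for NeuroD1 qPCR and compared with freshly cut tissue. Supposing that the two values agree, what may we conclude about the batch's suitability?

Comments. This acceptance test treats a sign of a process in the living animal as proof of that process in culture. Such a test is informative only if the signal would drop when the process did, and a changed environment can break that link without any sign in the assay.

Agreement would therefore show only that NeuroD1 mRNA is maintained. You might accept a batch with little neurogenesis left to suppress, and then call an anaesthetic harmless. In these slices, bulk NeuroD1 can stay near its original level for two weeks while granule cell output shrinks by about 90%. Continued expression in maturing neurons is one untested explanation. Please amend as follows.

1. Qualify untreated batches with DCX and Hes5, sampling fresh slices and days 1, 3, 7 and 15. Provisionally expect about half of baseline at day 3 and 20–30% later, with a larger loss of new neurons.
2. Give sister slices BrdU for 48 hours from day 0 or 7, and count BrdU/Prox1 cells after another 14 days.
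3. Schedule exposures when counts show enough production to detect suppression, probably in the first days.
4. Confirm anaesthetic effects by counting newborn cells, because drugs can make even DCX disagree with other readouts.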